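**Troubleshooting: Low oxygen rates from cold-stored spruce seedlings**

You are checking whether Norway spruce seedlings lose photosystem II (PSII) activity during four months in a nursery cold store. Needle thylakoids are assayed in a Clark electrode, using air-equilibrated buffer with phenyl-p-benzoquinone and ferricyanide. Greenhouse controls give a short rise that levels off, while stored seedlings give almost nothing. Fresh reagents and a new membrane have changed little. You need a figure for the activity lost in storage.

**Likely cause.** These are conifer thylakoids illuminated with plenty of oxygen present. Spruce, like pine, consumes oxygen in the light, which can hide what PSII produces. Artificial acceptors do not prevent this, and a dark baseline misses it. In pine, cold acclimation strengthens the uptake, so your storage loss may be exaggerated.

**Remedy.** Treat stored and control samples identically.

1. Bubble nitrogen through the closed chamber, containing buffer and acceptors, until the signal reads zero.
2. Add thylakoids in darkness. They bring oxygen with them, so keep bubbling until zero returns, roughly ten seconds later.
3. Stop the gas, seal without bubbles and promptly illuminate for 60 seconds.
4. Report the early linear rate, corrected for drift, and the 60-second yield per unit chlorophyll. Both are net values.

**Confirmation.** Support for purging comes from limited work on Scots pine, so run matched aliquots in air. Lower or reversed traces there indicate interference. If spruce thylakoids stick to the electrode membrane, you may need membrane-inlet mass spectrometry with ¹⁸O-labelled water.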